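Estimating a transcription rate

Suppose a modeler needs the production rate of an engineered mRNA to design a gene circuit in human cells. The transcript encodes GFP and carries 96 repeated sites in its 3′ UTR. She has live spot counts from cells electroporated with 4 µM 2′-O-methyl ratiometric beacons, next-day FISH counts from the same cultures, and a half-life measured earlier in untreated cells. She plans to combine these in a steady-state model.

At steady state, production rate = mean copy number × ln 2 / half-life. Both inputs must describe the same cellular state, and here they may not. Beacons bound to tandem 3′-UTR sites can increase mRNA and protein in some lines, from roughly 1.6 µM after a day. Any excess passes proportionally into the calculated rate. Substituting the FISH counts does not help, since those cells also received probe.

The modeler should first locate the detection plateau. She loads 0.05-5 µM, fixes at 5 hours, and plots the fraction of coding-region single-molecule FISH spots matched by beacon spots.

She then tests expression separately, using quantitative RT-PCR and flow cytometry at her counting time and at 24 hours, against cells electroporated with buffer alone. This is essential because the threshold is poorly established across lines and times, and stabilization, the likely mechanism, remains unproven.

Finally, she recounts 30 minutes to 5 hours after loading the lowest plateau dose that preserves expression, typically 0.4-0.8 µM. Those counts, with allowance for missed transcripts, belong in the equation.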